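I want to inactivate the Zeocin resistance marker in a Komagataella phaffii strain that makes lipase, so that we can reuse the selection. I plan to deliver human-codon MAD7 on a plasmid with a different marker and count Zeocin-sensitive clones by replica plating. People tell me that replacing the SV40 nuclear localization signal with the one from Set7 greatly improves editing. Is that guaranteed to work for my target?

No, although it is your best starting design. At GUT1, human-codon MAD7 knocks out only a few percent of clones with SV40 and averages above half with Set7. The benefit probably extends to your marker, but other targets often edit much less readily, even with Set7.

Try at least two guides beside TTTN motifs early in the marker, since a guide can fail entirely, and let your replica plates show which works. The swap costs little, so go ahead with one C-terminal Set7 signal and pick extra colonies.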